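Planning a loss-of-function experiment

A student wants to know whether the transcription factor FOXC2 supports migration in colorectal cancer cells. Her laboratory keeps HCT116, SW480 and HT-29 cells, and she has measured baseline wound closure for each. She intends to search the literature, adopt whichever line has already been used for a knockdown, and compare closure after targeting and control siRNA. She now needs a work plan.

The plan should make adequate expression a condition for starting. A published knockdown is weak evidence of abundance, because relative qPCR sets the control to one however faint it is, and an antibody may recognize another protein. Where the target is nearly absent, siRNA will probably produce either no effect or an off-target one.

First, collect untreated or vehicle controls from several RNA-seq studies of each line. Supplementary tables on unrelated subjects are especially useful, as they were not selected for a FOXC2 result. Flag treated controls and doubtful cell identities.

Second, calculate for every sample:

Parts per million = 1,000,000 × FOXC2 value / protein-coding total.

Compare this with TBP, a modestly expressed housekeeping gene, in the same sample. Counts, FPKM and TPM treat gene length differently, so compare orders of magnitude. Accept a zero only where modestly expressed genes are well detected.

Third, set aside lines that consistently fall below about one part per million. This is the decision that saves the most work, and agreement among independent datasets should outweigh a single functional paper.

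Fourth, test the laboratory's stocks side by side. Use intron-spanning qPCR with positive, no-reverse-transcriptase and no-template controls. Inspect the raw Cts and calculate 2^−(Ct FOXC2 − Ct TBP). A Ct in the mid-thirties, or five or more cycles behind TBP, is an approximate warning sign. Check protein with an antibody validated on positive and negative lysates.

Fifth, begin knockdown where expression is clear. If no stock qualifies, obtain an expressing line or overexpress FOXC2 against an empty vector. Overexpression asks whether the gene can drive migration, leaving open whether cells normally need it.

Finally, confirm any phenotype through protein loss, agreement between independent siRNAs, and rescue with an siRNA-resistant construct.

Low public values do not disprove earlier work. Stocks differ, scarce transcripts sometimes function, and stimuli can induce silent genes. Convincing expression under the student's own assay conditions takes precedence.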